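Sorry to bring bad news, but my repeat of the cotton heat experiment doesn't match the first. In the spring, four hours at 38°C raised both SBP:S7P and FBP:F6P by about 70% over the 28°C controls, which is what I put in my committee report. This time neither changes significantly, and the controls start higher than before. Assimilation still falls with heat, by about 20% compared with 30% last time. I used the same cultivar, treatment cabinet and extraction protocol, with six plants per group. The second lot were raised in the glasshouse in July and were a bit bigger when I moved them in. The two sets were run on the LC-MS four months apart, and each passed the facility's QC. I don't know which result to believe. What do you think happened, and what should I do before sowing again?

Both results may be right. I'd suspect these, in order:

1. The July plants were already heat acclimated, which fits the higher baseline and smaller drop in assimilation. Check the glasshouse logs.

2. The LC-MS response shifted, since bisphosphates can drift despite passing general QC.

3. The bigger plants had different leaf ages, light exposure or water status.

Before sowing, re-extract stored powder from both experiments and run it in one randomised batch with fresh standards. If the difference persists, it arose in the plants or at harvest. Also test the experiment by treatment interaction, since losing significance doesn't prove the responses differ.

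Then raise cool and warm grown plants in cabinets, eight per treatment, matching leaf age and measuring leaf temperature. Tell your committee the effect may depend on growth history.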